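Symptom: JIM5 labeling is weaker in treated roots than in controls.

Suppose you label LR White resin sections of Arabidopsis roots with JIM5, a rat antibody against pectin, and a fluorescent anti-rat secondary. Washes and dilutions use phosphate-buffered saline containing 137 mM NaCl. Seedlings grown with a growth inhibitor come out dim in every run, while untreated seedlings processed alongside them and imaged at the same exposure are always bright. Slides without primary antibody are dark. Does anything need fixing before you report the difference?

The usual approach is to read dimmer labeling as a change in the wall, and its flaw is that unreliable antibody binding can look just the same. In Arabidopsis LR White sections, rat antibodies of the JIM and LM series bind less consistently when the washes contain 500 mM NaCl. That much salt is common in protocols for the mouse CCRC cell wall antibodies, so the trouble arises when one of those buffers is used for a whole panel.

Your washes contain 137 mM NaCl, so that situation does not apply. The reliably bright untreated roots show that the protocol works, and the dark controls show that the signal depends on JIM5. There is no reason to change buffers or compare salt levels.

Read the images in the ordinary way. The treated walls offer JIM5 fewer accessible binding sites, a description that covers scarcer sites, masked sites and thinner walls. Keep your phosphate-buffered saline and report reduced JIM5 labeling in the treated roots.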